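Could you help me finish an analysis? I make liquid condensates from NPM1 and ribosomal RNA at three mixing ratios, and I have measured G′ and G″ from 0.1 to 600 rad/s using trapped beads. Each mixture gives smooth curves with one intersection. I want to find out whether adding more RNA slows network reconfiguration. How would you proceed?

Condensate moduli often contain both fast conformational relaxation and slower network relaxation. When the fast-to-slow viscosity ratio passes roughly 0.25, the intersection follows the faster process, so inverting it could badly understate your times and misorder your mixtures.

For each mixture, fit G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²] simultaneously, with two shared, nonnegative pairs of viscosity ηᵢ and time τᵢ. Take the larger time, verify that its reciprocal lies within your sweep, and compare it across RNA levels using bootstrap intervals.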